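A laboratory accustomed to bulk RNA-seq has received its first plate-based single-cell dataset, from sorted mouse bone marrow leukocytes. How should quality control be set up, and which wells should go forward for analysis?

Treat each well as its own library, expecting many more zeros than in bulk. Plot counts, genes detected, mitochondrial fraction, haemoglobin fraction and any spike-in fraction by plate and well position. No-cell controls should be nearly blank.

For Smart-seq-type data, start by keeping wells with over 50,000 mapped non-globin reads, over 500 genes and under 10% mitochondrial reads, then adjust to your distributions. Retaining 70 to 90% is typical.

Cluster before finalising cutoffs, because healthy neutrophils contain little RNA and may need a floor nearer 200 genes, while rich progenitors can resemble doublets. Within each broad cell type, flag outliers beyond three median absolute deviations (scuttle does this), and confirm doublets using incompatible lineage markers and any index-sort data. Red cells may accompany sorted leukocytes even after lysis, so keep globin-positive wells that are clearly leukocytes rather than erythroid precursors. If these are common, include globin level as a covariate in expression tests. Finally, check that the rejects aren't mostly one population or plate.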